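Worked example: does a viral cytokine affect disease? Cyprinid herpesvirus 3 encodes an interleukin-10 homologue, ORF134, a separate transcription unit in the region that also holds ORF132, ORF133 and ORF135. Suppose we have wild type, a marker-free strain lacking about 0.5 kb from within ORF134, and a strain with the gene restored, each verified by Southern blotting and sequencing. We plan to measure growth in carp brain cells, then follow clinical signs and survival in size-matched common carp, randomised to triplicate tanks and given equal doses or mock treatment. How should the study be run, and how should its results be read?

Let's start with what the deletion and revertant method relies on: the gene must be removable without disturbing its neighbours. Herpesvirus genomes are compact, so we could lose a neighbour's promoter or polyadenylation signal, and the revertant would repair that too, concealing the problem. Here, though, ORF134 is a separate transcription unit, the deletion is internal, and no marker cassette adds a foreign promoter. A disturbance large enough to alter disease is unlikely. RT-qPCR of ORF132, ORF133 and ORF135 is a cheap confirmation.

Challenge studies in mammals also take constant body temperature for granted. Our carp follow their water, and this disease depends strongly on temperature, so we hold all tanks at about 23 to 24 °C. Fish also share virus through water, so we keep supplies separate and treat the tank as the experimental unit.

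We can therefore run the study as planned. We compare growth curves first, then expose naive carp by immersion to equal, back-titrated doses that leave room for mortality to move either way. We follow them for about a month with humane endpoints, and genotype virus recovered from each group. If all three strains grow alike but only the deletion causes milder disease, ORF134 contributes to virulence in the fish. If it also grows poorly in culture, attenuation may reflect a general replication defect. If the revertant differs from wild type, we suspect an unintended change. If all three cause similar disease, ORF134 makes no detectable contribution under these conditions.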